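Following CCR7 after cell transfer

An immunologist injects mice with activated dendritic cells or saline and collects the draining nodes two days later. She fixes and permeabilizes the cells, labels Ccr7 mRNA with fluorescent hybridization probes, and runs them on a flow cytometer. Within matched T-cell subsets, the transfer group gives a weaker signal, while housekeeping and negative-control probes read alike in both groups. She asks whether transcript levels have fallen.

Transferred cells can raise local CCL19, which may cover surface CCR7 and weaken staining by antibody 4B12. An antibody comparison would therefore call for aliquots with and without acid stripping, plus a cold ligand-loading check, since the effect has not appeared consistently across laboratories.

Here the fluorescence comes from probes bound to RNA, and chemokine on the receptor cannot interfere with them. She should proceed normally, subtracting the negative-probe background and comparing medians with each mouse as one replicate. A reliable decrease can be reported as lower Ccr7 mRNA.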